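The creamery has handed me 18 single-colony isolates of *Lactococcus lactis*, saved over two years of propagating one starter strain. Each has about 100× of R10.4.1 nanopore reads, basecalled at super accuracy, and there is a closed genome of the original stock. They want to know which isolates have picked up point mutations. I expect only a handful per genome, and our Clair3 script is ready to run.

With so few mutations, my main worry is losing one. Clair3 can label a well-supported SNP heterozygous, and `--haploid_precise` then silently deletes it. If that happens in every carrier, rechecking the reported positions will never reveal it. Keeping all heterozygous calls would introduce more mistakes than it repairs, so I need another source of candidates.

I'll map to the stock genome and run both Clair3 and BCFtools, filtering each at an allele frequency near 0.8 and a quality cutoff suited to its own scores. Then I'll merge their sites across all isolates and count bases at each site in every isolate, writing N wherever either strand lacks a clear majority. A heterozygous call comes back only with support from BCFtools and the counts. Insertion sequences stay in where mapping is unique and depth is normal, since masking them all would lose readable SNPs.

This rescue hasn't been benchmarked, and mapping doesn't always beat assembly. I'll test both against Illumina data for a few isolates and check doubtful groupings in polished assemblies.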